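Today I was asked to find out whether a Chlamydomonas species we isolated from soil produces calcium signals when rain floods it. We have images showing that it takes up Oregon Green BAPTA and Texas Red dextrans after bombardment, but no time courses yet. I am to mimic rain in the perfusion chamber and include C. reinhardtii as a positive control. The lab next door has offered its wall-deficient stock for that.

That stock could leave me with a positive control that never fires. Having no wall sounds as though it should heighten any osmotic response, but these mutants can spike readily in salt and do nothing on dilution. I will ask for a walled wild type, where I can expect half or more of the cells to respond. Nobody has established why they differ, and the evidence covers few strains, so I cannot assume that my soil species follows the same pattern.

My artificial rain must be a rapid change from buffer to deionized water with 50 µM CaCl₂. A twofold dilution would probably leave even the control quiet.

I will film at 3-5 frames per second, divide green by red, and accept rises of more than 3% over the fitted baseline that last at least two frames. Peaks in C. reinhardtii are only around 6%, so demanding 10% would hide most. For the isolate, I will recheck that cutoff against unstimulated recordings. A flat result from it will mean little unless the walled control spikes that day.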